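A protein spectroscopist naturally assumes that fluorescence excited at 295 nm comes from tryptophan. Near pH 8, however, some proteins emit additional light, probably from ionized tyrosines, and a buried tryptophan can then seem exposed. Subtracting buffer doesn't help. Choosing a wavelength never guarantees that only one species answers to it.

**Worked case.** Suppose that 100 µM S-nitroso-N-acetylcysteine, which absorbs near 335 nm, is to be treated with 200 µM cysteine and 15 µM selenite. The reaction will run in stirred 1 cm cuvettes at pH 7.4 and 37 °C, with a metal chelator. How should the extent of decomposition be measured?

Again one wavelength must represent one molecule, so any overlapping species will be mistaken for it. The nitrosothiol corresponds to tryptophan, and selenite–thiol products to the extra emitter. They would make decomposition seem incomplete. Unlike the protein's background, though, they accumulate, so timing can help separate them.

With S-nitrosoglutathione in such mixtures, absorbance bottoms out within about five minutes as decomposition finishes, then recovers to a product plateau that survives subtraction of A500. Suspect this here, and test it by recording spectra twice a minute for 30 minutes, watching for a rise near 480 nm. Calculate extent from the minimum of A335 − A500, inspect that spectrum for the nitrosothiol band, and treat the result as a lower bound if absorbance recovers.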